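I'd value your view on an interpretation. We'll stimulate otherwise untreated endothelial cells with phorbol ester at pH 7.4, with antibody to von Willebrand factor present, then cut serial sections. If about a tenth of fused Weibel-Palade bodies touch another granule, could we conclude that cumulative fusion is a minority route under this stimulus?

A label that binds during the event can distort its frequency, and yours does trap cargo. The large distortion, however, needs a second hindrance to release. Actin disruption is one. Alone it leaves granules open for minutes without extra cumulative fusion, but with antibody the share approaches half, probably through stalled membrane retrieval.

Your cells get no such treatment, and your medium isn't acidic enough to stop the cargo unfurling. Under those conditions antibody adds little, and that small upward push couldn't make a common route look rare.

So yes, run it as written. Report the fraction as approximate, since contact stands in for fusion, and call the route a minority one.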